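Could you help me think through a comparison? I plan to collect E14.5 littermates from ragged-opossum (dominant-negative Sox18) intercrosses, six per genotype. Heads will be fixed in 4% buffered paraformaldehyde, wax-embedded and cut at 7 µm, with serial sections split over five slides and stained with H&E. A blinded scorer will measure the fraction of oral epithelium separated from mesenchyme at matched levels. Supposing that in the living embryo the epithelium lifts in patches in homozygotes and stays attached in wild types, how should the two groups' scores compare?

The main concern is that dehydration, wax embedding and cutting can pull epithelium away from mesenchyme. To erase the expected difference, however, processing would have to detach wild-type epithelium preferentially, or detach so much in both groups that real patches were swamped. Neither is likely. Oral epithelium in a well-fixed E14.5 head is supported by surrounding tissue and normally stays attached, and littermates processed together should share a small background of tears. Weakly attached mutant epithelium might lift further, but that would enlarge the difference in its true direction. Fixation is unlikely to reseal existing gaps.

A separate concern is that homozygotes have vascular defects and can die in utero, after which epithelium sloughs. Even one macerated embryo could inflate a group of six, but confirming a heartbeat at collection largely removes this risk. Extra litters may be needed to obtain six live homozygotes.

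Given patchy lifting in life, homozygotes should score clearly higher than wild types, with variation between levels, while wild types should be near zero. The measured fraction describes processed tissue and may somewhat overstate the extent of lifting in life, but the comparison stands.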